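Infecting immunodeficient mice is meant to reveal whether a Borrelia gene serves only to evade adaptive immunity. I read that a poorly colonising mutant can equal its parent there, probably because bacterial numbers approach a limit, yet fall far behind with a tenfold smaller inoculum. What I take from this is that an easy enough test lets unequal performers tie.

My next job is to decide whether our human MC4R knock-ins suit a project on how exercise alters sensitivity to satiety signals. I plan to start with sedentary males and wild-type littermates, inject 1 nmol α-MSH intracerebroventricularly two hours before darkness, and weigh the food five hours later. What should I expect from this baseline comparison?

I too have set a single easy test, where the outcome can reach its limit with activity to spare. My peptide corresponds to the inoculum, and feeding suppression to bacterial burden, although the biology differs. I expect a tie, even if the human receptor is considerably less sensitive. I would then wrongly assume that both genotypes begin exercise from the same state.

A nanomole is too much to test that assumption, natural ligand or not. Humanized mice can look normal at 200 pmol and still miss the response at 40 pmol. I'll check that 40 pmol is near the least that works reliably in our wild types, adjusting if needed. Then I'll run it beside vehicle and a fivefold higher dose, and judge the line on the genotype-by-dose interaction.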